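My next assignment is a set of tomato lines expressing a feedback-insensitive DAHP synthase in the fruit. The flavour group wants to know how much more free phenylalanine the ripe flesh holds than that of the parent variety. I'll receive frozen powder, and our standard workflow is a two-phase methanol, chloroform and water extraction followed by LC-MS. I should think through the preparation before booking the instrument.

A quick run could credit the fruit with phenylalanine that formed in my tubes. In Arabidopsis leaves, this kind of deregulation builds up arogenate, about half of which converts during unbuffered preparation and inflates phenylalanine severalfold. The size of that error in tomato is unknown, so I'll test the parent and the strongest expressers.

With everything cold, I'll steep 30–40 mg for an hour in 400 µL of 2:1 methanol:chloroform with 25 µM norvaline, spin, and take two 175 µL portions. Each receives 75 µL of chloroform. One gets 135 µL of 1% 2-amino-2-methyl-1-propanol at pH 10, and its twin gets water. After vortexing and spinning, I'll freeze-dry 250 µL of each upper layer. Both go into 100 µL of 80% methanol, with 1 mM NaOH for the buffered one only.

Arogenate mimics phenylalanine's ions after the column, so I must resolve them and match the standard's retention time.

Matching phenylalanine values will let me keep our workflow. If water gives extra phenylalanine while tyrosine and tryptophan agree, every line gets the alkaline preparation.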